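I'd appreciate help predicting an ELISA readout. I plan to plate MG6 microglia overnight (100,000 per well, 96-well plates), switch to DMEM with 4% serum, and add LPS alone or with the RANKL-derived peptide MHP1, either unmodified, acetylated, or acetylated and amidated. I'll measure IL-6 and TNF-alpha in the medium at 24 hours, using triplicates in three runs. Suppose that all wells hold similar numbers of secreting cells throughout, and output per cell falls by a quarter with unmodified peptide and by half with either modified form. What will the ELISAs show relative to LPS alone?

Cytokine concentration at 24 hours reflects the number of secreting cells, their cumulative output per cell and the volume of medium. Peptide toxicity could in principle mimic suppression by leaving fewer cells, but it would have to remove about a quarter to a half of them to produce effects of this size. Here the number of secreting cells is stipulated to be similar throughout, so that explanation does not apply. With equal volumes, concentration follows output per cell.

The remaining consideration is assay range. Dense, LPS-stimulated microglia can produce cytokine concentrations above the top standard, and readings on the plateau would compress differences between treatments. Routine dilution of the supernatants deals with this, with ratios calculated from interpolated concentrations rather than raw absorbances.

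Both IL-6 and TNF-alpha should therefore read about 75% of the LPS-only concentration with unmodified MHP1, and about 50% with either the acetylated or the acetylated and amidated peptide. The two modified forms should be indistinguishable within experimental scatter, and the proportional reductions should be the same for both cytokines even if their absolute concentrations differ.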